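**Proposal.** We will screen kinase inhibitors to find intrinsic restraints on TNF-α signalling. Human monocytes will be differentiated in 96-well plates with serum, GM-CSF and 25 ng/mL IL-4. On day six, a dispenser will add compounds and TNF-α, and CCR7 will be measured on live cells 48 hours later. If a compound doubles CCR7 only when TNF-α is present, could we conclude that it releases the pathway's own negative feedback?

**Review.** The screen runs in the medium used to make the cells. When something left from preparation suppresses a response, anything that disables the leftover will score as an enhancer.

Here, remaining IL-4 cuts TNF-α-induced CCR7 by about half or more, and weakens chemotaxis and T cell stimulation. A compound blocking IL-4 signalling, such as a JAK inhibitor, could produce your doubling without touching TNF-α feedback. The conclusion would not follow.

Remove IL-4 before screening, and do so thoroughly, because 1 ng/mL is still inhibitory. Differentiate in bulk, collect the cells including floaters, and wash three times in ample cytokine-free RPMI. Then plate for compound treatment in RPMI with 10% serum, with 1000 U/mL GM-CSF and 20 ng/mL TNF-α as the only cytokines.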